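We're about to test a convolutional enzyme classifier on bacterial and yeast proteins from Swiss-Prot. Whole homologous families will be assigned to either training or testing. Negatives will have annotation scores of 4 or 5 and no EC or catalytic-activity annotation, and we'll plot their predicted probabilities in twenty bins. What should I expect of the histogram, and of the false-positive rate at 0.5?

Most people would ask about leakage from close homologs, but your split by family deals with that. I'm more interested in a class whose only credential is an unfilled field. When a fact can be filed in several places, checking just one or two lets real cases through, and a working detector will tend to pick them out.

So expect mostly low probabilities, probably with a high tail that is partly real enzymes. The rate is likely to overstate your model's mistakes. For illustration, if 5% of negatives are enzymes and you flag 60% of those, a true 3% reads as nearly 6%. You can't get that 60% from test recall, because similar mislabels in training may suppress detection.

Plentiful annotation without those two fields is no proof of a nonenzyme, so plan on four histograms. Before looking at predictions, use each negative's name, family, Gene Ontology terms and cautions to class it as an explicit enzyme, likely enzyme, uncertain case or supported nonenzyme. Give the count, mean probability and fraction flagged for each. A tail concentrated in the first two points to labeling, whereas calls on supported nonenzymes are probably real errors. Quote their rate both with and without the uncertain cases.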